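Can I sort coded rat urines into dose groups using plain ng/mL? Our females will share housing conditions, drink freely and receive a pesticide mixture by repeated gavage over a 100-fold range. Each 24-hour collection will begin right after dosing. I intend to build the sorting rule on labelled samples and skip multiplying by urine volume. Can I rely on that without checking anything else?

Yes, concentration is a sound default for that design. In such rats, amount excreted fits dose only slightly better for most polar metabolites, and the other analytes are reported to fit worse. Converting everything could cost you as much as it gains.

Whether a marker can tell neighbouring groups apart does need checking, since some analytes track dose poorly. In your labelled samples, inspect the linear fit, the rank correlation and especially the overlap between adjacent doses.

Those samples will also reveal any exceptions to the default. Plot volume against dose, and report both measures if it shifts. Otherwise, subtract group means from log concentration and log volume, then regress the concentration residuals on the volume residuals. A slope clearly below −0.5 means amount has less log-scale scatter and deserves the first try. If the interval includes −0.5, run amount only as a sensitivity analysis. Use volume and amount per kilogram if weights vary.

Set your cutoffs in ng/mL on the analytes that separate well, switching only those that clearly benefit, and then classify the coded tubes.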